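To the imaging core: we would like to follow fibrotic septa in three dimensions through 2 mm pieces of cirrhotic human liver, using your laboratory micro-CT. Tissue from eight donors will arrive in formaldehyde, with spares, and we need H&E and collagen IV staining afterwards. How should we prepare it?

Preparation decides what fills the tissue's spaces, and X-rays distinguish neighbouring materials poorly when their densities are close. This probably explains why wax-filled liver can scan so faintly. Thin septa could vanish, making separate nodules look joined.

Experience with paraffin varies between laboratories, and it can resolve cells, so send a narrow unstained wax core first. We'll run a long scan with drift correction and phase retrieval, and check it against sections of that core.

Should contrast fall short, acidify the fixed spares with acetic acid, wash in PBS and ultrapure water, dehydrate in ethanol, snap-freeze and freeze-dry. Leave out eosin. We'll scan them dry, which should reveal the septa, and you can then rehydrate, embed and run both stains beside a conventionally processed control. Record dimensions before and after drying, because pieces may keep only about 30% of their volume even with their architecture largely intact.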